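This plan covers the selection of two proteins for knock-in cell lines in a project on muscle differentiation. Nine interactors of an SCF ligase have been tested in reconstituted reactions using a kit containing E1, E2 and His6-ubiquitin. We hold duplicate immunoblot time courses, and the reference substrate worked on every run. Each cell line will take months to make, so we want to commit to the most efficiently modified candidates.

Selection will rest on new time courses with untagged ubiquitin. The kit's His6 tag can make an efficient substrate appear poor without affecting the reference, so choosing today's top two could exclude our best candidate.

All nine will be assayed at 0.2 µM with 75 µM ubiquitin, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP at 30°C. Aliquots will go into SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes. Low scorers and the reference will also receive His6-ubiquitin in otherwise identical tubes, to show whether any change is specific to a candidate.

The endpoint is the initial slope of 1 − U(t)/U(0), corrected for reactions lacking ligase, where U is the unsaturated signal of unmodified substrate. The two highest rates with untagged ubiquitin will determine the cell lines, which will then test regulation in cells.

Earlier ligase-dependent positives remain valid, although their order is provisional. The tag effect is thinly documented and its mechanism is unknown, so no candidate will be excused from retesting because of its charge.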